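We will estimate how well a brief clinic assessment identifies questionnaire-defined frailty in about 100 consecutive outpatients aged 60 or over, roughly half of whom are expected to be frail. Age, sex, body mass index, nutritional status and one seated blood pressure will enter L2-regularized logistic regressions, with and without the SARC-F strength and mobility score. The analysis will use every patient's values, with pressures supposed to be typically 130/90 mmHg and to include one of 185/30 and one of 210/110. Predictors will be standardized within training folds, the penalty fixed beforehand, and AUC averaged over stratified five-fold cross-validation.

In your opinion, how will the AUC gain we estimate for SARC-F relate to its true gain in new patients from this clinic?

If the estimated gain proved wrong despite clean cross-validation, the cause would probably be something peculiar to these 100 patients, since every fold draws on the same sample. The two extreme pressures are candidates. With standard deviations of roughly 20 mmHg systolic and 12 diastolic, 210 lies about four deviations high and 30 about five low. Standardization does not remove that leverage, and each patient appears in four of the five training sets. The 185/30 reading also merits a check against the chart.

To change the conclusion, however, these readings would have to reorder many patients, and do so differently in the two models. The penalty restrains the pressure coefficients, the other predictors still contribute, and both models contain the same readings. AUC also depends only on ranks. With about 50 patients per class, each person enters about 2% of the frail versus non-frail pairs, so even moving one from best to worst rank costs only about 0.02. Allowing for the effect on fitting, the likely change in the difference between models is roughly 0.01 or less.

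A second possibility is that SARC-F shares content with the frailty questionnaire, such as walking and stair climbing. That could enlarge the gain, but it would do so equally in new patients assessed with the same questionnaire. It limits claims about independently measured frailty without biasing the stated comparison.

The estimated gain should therefore be an approximately unbiased guide to the true gain in this clinic. Scaling within folds and fixing the penalty prevent leakage, while training on 80 patients makes both AUCs slightly pessimistic, which largely cancels. Ordinary sampling error will dominate, with a rough standard error of 0.03 to 0.05 on the paired difference. A gain of 0.15 would be persuasive, whereas 0.02 would be inconclusive. The analysis can proceed as planned with both patients included.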